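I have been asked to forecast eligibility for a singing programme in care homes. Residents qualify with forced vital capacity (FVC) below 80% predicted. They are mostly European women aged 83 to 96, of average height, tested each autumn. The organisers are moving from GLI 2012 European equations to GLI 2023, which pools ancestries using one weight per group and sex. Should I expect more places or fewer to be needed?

My threshold depends on a curve whose contributors needn't be alike at every age. An average moves when its ingredients change proportion, even if none changes value. I remember this from fly wings: slow-growing mutant patches occupy less tissue in males, nobody knows why, and an excess of male larvae can look like fiercer competition between cells.

For me, the unevenly represented group is Europeans, who have the largest volumes and dominate the oldest weighted reference data. That probably holds the old end up. If I assumed pooling always lowers the prediction, I would order too few places.

The size of the effect I have to look up. With constant weights, a refitted curve can absorb the changing mix and pass outside all the earlier curves. GLI 2023 FVC does so after about 78 in women and 91 in men at average height. My residents' percentages should fall, so I expect more to qualify.

I'll multiply each existing percentage by old prediction / new prediction, using individual age, sex and height, and recount those below 80. I'll repeat with GLI 2012 Other, which averages the groups while keeping their age trajectory, and give the organisers both counts.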